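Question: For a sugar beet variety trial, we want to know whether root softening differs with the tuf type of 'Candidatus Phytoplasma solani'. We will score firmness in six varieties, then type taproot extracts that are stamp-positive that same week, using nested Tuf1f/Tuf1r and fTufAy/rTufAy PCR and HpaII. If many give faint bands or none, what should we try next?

Best answer: Most people would fear that DNA from soft roots is ruined, but these very extracts will just have supported stamp PCR.

What matters is that a single typing assay decides which confirmed cases enter your comparison. Such an assay can miss much that the detection test finds, and can also pool categories that it cannot separate. You would lose roots from each variety, and since HpaII lumps tuf-d with tuf-b, a real difference in softening between those two would vanish.

The standard tuf primers can fail in nearly half of infected beets. Nobody has established why, but changing primers recovers most, so do that before repeating or re-extracting. Return to each weak or negative extract with fusAF1/tufBR1, then run fusAF2/tufBR1 as a semi-nested round. Digest products from both systems with HpaII at 37°C and, in another tube, TaiI at 65°C. Assign tuf-a, tuf-b or tuf-d against references made with matching primers before you compare firmness.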